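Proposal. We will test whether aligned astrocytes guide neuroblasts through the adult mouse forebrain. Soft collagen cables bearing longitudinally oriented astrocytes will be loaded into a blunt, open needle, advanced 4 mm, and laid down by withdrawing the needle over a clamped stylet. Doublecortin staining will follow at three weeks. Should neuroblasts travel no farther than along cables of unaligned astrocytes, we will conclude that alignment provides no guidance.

Review. The comparison assumes that an internal structure survives the inward journey in an uncapped tube. When a tube penetrates something soft, it can collect a plug, and that plug acts as a piston on whatever lies behind it.

A plug of forebrain could buckle these cables against the stylet and erase their alignment. Both groups would then receive disordered astrocytes, and a real guidance effect could be dismissed. Axon-bearing columns can be compacted in this way in rat brain, even within a 420 µm bore. I can only suspect it for collagen cables in mice, but the clamped stylet offers protection during release alone.

Please add a tear-away cover for the loaded needle. Seal one end of closely fitting polymer tubing, leave 0.5 mm of seal, and slit that three times lengthwise. Tune it in a gel phantom and use it sterile. Once the needle is fixed at depth, pull the cover up to open it, and then withdraw both over the stylet. Use it in both groups, since it widens the track by roughly 150 µm, which is considerable in a mouse. Before the main experiment, clear thick slabs from a few mice euthanised directly after surgery, and verify that cable length and alignment match their appearance in culture.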